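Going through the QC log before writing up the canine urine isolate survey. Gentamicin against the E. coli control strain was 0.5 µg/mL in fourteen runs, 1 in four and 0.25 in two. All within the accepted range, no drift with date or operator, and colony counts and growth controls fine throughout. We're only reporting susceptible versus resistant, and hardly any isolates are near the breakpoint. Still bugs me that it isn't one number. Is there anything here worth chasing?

No, that's a healthy QC log. MICs are normally reproducible to within one doubling dilution, and all twenty of yours are within one of the mode, with 70% exactly on it. The assay turns a continuous response into twofold steps, so tiny differences in inoculum or reading will sometimes tip the endpoint into the next well.

That variation could only plausibly change the call for your few isolates beside the breakpoint. Classify them as measured and state which breakpoints and edition you used.

For the methods, you could say, "Gentamicin MICs for the E. coli control strain were within the accepted range in all 20 runs (mode 0.5 µg/mL, range 0.25 to 1 µg/mL)." Go ahead and write it up.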